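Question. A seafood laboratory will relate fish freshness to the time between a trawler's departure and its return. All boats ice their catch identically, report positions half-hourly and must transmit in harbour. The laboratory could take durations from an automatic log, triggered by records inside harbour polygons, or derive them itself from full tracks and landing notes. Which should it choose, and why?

Model answer. Differences in handling are the obvious concern, but icing is identical. The weakness is that the log needs a particular signal to admit an event, and so overlooks real events that lack it. Similarly, standards set for large membrane currents would probably reject many valid recordings from small, fragile cells. Here an unrecorded harbour visit joins two voyages, assigning fresh fish an excessive duration and making long trips seem harmless.

The laboratory should derive its own durations. About one trip in eight can lack an in-port record at either its start or its finish, regulations notwithstanding, and flags supply no missing times. It should infer calls from inbound-then-outbound gaps long enough for the journey and a stop, tuning distance and speed criteria per harbour. Landing notes should corroborate each call, and travel time to the dock should fix each boundary.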